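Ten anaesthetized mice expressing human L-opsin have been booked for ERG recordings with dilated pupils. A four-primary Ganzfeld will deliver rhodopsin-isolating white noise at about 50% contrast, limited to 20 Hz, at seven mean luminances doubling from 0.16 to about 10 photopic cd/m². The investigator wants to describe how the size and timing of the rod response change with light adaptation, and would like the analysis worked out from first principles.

Let x(t) be rhodopsin excitation expressed as contrast about its mean. To a linear approximation, the ERG is x convolved with an impulse response h, plus noise. Because x has a narrow autocorrelation, C(τ) = mean[x(t)V(t + τ)]/var(x), with V the voltage, recovers a scaled and smoothed h.

This identifies the pigment that starts the signal, but leaves its route through the retina open. Nothing forces h to keep its sign. Up to about 0.6 cd/m², expect a trough (N1) near 32 ms, a peak (P1) near 60 ms and another trough (N2) at 105 to 140 ms. From about 2.5 to 10 cd/m², expect an inverted cone shape, positive near 15 ms and negative near 40 ms, almost as large as the direct cone response. A trough search would label that negative lobe N1. Classification must therefore precede measurement.

1. Obtain references by recording both rhodopsin and L-opsin isolation twice per level at matched chromaticity, along with a steady background.
2. Compute C for responses and noise alike. Use pigment excitation, because a counterphase LED would reverse the sign.
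3. Where the rhodopsin response exceeds noise, calculate Pearson's r against the dimmest rod trace and against the negated L-opsin trace from that level. A strong positive match identifies the shape. Squaring r would erase the polarity.
4. Admit only rod-shaped levels to the rod curves. Present inverted traces on their own, without flipping them or substituting zeros.
5. For admitted levels, measure N1 and N2 from the mean of the first 6 ms, P1 from N1, and latencies from zero lag.
6. Correlate the repeats point by point, taking care near 2.5 cd/m², where agreement may vanish.

Horizontal cells could supply the sign change, but this is unproven and spectral errors are not excluded. Results elsewhere are mixed, so use step 3 to test for the transition in these animals.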